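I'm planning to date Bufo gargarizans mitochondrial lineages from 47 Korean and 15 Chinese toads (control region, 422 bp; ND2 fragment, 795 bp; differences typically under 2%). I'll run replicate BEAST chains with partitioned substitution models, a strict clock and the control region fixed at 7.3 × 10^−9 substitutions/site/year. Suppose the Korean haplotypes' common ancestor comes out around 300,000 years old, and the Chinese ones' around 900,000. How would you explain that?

Those dates would come from rather few mutations, so I'd start by tracing them. At your rate, control regions separated for 300,000 years differ by about 0.44%, or two sites, and those separated for 900,000 years by about 1.3%, or five to six sites. ND2 adds information, and both depths fit your observed divergence.

Between toad and alignment, you keep only one maternal genealogy, and only the branches you happened to catch. Missing a deep Korean branch would make Korea look too young. However, 47 reasonably dispersed animals should capture any common lineage, and the smaller Chinese sample is more likely to miss old branches, which would understate the contrast.

Next, differences become branch lengths. Could Korean lineages simply evolve more slowly, misleading the strict clock? They would need roughly a third of the Chinese rate to erase the gap. That is implausible for such closely related toads with similar physiology, and at under 2% divergence, repeated substitutions should hide little that your models cannot handle. A strict clock is sensible here.

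Finally, the fixed rate turns branch lengths into years. It could be off, particularly if it was calibrated on much older splits. Doubling it would halve both ages, which matters for naming a particular glaciation but leaves the threefold ratio intact.

Provided the posterior supports the age difference, I'd read it as a real, shallower maternal history in Korea. The likeliest explanation is that China retained older lineages in a larger or more subdivided population, while Korean toads descend from a smaller pool through colonisation, Pleistocene contraction or long-term small size. A Korean clade nested within Chinese diversity would favour colonisation from China, probably helped by the exposed Yellow Sea floor. The 300,000 years dates the ancestor of the sampled Korean mitochondria, which need not coincide with the toads' arrival or isolation.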